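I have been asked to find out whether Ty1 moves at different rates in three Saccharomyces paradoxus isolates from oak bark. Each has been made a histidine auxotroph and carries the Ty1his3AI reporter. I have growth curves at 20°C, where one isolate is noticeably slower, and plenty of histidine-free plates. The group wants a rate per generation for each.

My first decision is when to harvest. Insertions are inherited, so saturated cultures ought to hold a full record of them. In S. cerevisiae, however, early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, and the His+ fraction shrinks with doublings during regrowth. A shared harvest day could therefore make my faster isolates look less active.

I will prepare cells at 30°C, start independent cultures at 5,000 cells/mL, and grow them at 20°C. Each isolate comes off at a measured 10⁷ cells/mL, provided its curve is still exponential there. That matches them at about eleven doublings, which I will confirm as log2(final/initial viable density).

Cells go straight onto histidine-free and rich plates, with no outgrowth. Dilution-corrected His+ counts divided by viable counts give frequencies. I will label fluctuation estimates as apparent rates, since they assume equal fitness, and list phase and doublings beside them.

I don't know how large the effect is in this species, so I will check the ranking at a second harvest density.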